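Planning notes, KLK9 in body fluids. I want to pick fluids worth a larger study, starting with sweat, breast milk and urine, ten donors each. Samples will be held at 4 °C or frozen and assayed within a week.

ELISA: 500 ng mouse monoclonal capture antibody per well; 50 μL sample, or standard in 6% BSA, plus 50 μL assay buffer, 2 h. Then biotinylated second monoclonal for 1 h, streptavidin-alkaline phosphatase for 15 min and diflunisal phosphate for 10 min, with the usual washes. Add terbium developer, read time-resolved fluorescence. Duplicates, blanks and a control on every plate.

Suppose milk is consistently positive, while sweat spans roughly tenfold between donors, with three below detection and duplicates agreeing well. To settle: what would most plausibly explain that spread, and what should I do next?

Agreement between duplicates places the spread in the samples, but does not show that donors differ tenfold in KLK9 production. Sweat has no regulated protein concentration. Heavy flow dilutes it, evaporation concentrates it, and early or scraped sweat picks up material from the epidermis, which is rich in kallikreins. Together with ordinary donor differences, these effects could readily give a tenfold range.

Degradation during storage is a weaker explanation. To create the spread, it would have to remove about 90% of the immunoreactivity from some samples while sparing others. Sweat contains proteases, and some loss at 4 °C is possible, but kallikreins are compact, disulfide-stabilized proteins. Loss on that scale within a week is unlikely, especially when frozen.

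Recovery could also differ between protein-poor sweat and standards in 6% BSA. The assay buffer should moderate differences in pH and salt, while adsorption to tubes would mainly push already low samples below detection.

The likeliest explanation is therefore real variation in the concentration of the collected sweat, reflecting dilution and skin contribution as well as donor biology. The three undetectable samples are probably the low end of that distribution and should be reported as below the detection limit. Milk can go forward to the larger study. Sweat remains a candidate: measure total protein in the existing samples, express KLK9 against it, and check spike recovery in the three low samples. Then resample the same donors with a fixed site, stimulus and collection time, recording volume, and advance sweat if detection and donor ranking are reproducible.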